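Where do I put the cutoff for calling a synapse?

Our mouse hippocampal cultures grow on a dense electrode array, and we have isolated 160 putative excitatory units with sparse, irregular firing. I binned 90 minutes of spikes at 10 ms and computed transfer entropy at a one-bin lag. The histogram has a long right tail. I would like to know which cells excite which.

High scores arise when one cell's spike predicts either another's firing or its silence. Pairs of the second kind are mostly unconnected, yet can crowd even an excitatory network's tail. Before choosing a cutoff, plot score against lagged correlation and keep only positive pairs. Where negatives abound, this can yield several times more connections at equal precision.

With precise timing and varied delays, a mismatched lag can make true synapses negative. In that case, begin by scanning lags at about 1 ms resolution and read signs at each cross-correlation peak. Verify this untested pairing in simulations.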